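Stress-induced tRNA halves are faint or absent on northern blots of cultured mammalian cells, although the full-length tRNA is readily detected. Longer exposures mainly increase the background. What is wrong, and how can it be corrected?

The likeliest problem is poor retention of the halves on the membrane. They usually represent only a few percent or less of the parent tRNA, and UV crosslinking fixes short RNAs inefficiently. Switch to neutral nylon and chemical crosslinking with 0.16 M EDC in 0.13 M 1-methylimidazole, pH 8, for one to two hours at 60°C. Load 10 to 20 µg of total RNA on a 12 to 15% urea gel and transfer cold in 0.5× TBE, using a second membrane to catch anything passing through. EDC works through a terminal phosphate, so it suits 5′ halves. Keep UV and charged nylon for 3′ halves, which carry a 5′ hydroxyl.

Next, consider hybridisation. A probe spanning the anticodon can bind the intact tRNA well but neither half stably. Use one of about 20 to 25 nucleotides entirely within the 5′ half, hybridise at 37 to 42°C, and wash in 2× SSC with 0.1% SDS. Ala, Gly and Glu tRNAs are good targets.

The halves may also be lost during extraction. Standard columns recover them poorly, so use TRIzol, precipitate with glycogen and wash in 80% ethanol. Finally, induction may be weak, as it varies with cell type, density and stressor. Peroxide alone can leave the RNases bound to their inhibitor, RNH1. Include subconfluent cells given 500 µM sodium arsenite for one to two hours, ideally U2OS. If the yield is low, try 100 µM menadione for two hours, which in U2OS can both free the RNases and inhibit RTCB, the ligase thought to reseal cut tRNAs. These responses vary between labs, so check them in your cells.

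One blot can separate these causes. Run 0.1, 1 and 10 fmol of a synthetic, 5′-phosphorylated half beside your sample, the arsenite control and a lysate spiked before extraction. Weak standards implicate the blot or probe, a missing spike implicates extraction, and good recovery of both points to induction. If sensitivity remains limiting, enrich for small RNA and use a radiolabelled or LNA probe, covering the full-length band during exposure.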